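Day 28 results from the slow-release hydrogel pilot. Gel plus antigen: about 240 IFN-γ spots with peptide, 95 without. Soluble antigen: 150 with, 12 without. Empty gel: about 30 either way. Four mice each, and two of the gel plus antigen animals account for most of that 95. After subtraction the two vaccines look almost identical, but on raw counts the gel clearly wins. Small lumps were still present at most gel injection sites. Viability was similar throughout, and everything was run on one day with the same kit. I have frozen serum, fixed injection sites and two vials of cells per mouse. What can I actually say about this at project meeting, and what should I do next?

You can say both vaccines gave similar net responses, about 145 versus 138 spots. Four mice each establishes neither superiority nor equivalence. The gel's raw lead is unexplained background, mostly from two animals, so show each mouse's paired counts.

Lingering antigen may be keeping T cells active, though lumps alone don't prove antigen remains. Assay medium, even serum-free, can also occasionally stimulate cells from just one immunization group, and subtraction could then understate the response.

Rerun one vial per mouse after resting, with and without peptide, split between the original medium and base RPMI without serum or albumin, for up to 24 hours. If background drops only in RPMI and peptide responses survive, use RPMI for all groups. If the same two stay high in both, use the second vial for intracellular IFN-γ staining to distinguish T cells from NK cells. Background lost in both is ambiguous, since freezing can remove it. Get blinded H&E on the sites, including empty gel, with antigen staining if possible, and measure serum antibody titers.

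Next time, use more mice and add a day 56 harvest.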